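How far can a marker be trusted beyond the conditions in which it was checked?

In the worm C. elegans, the rab-3 promoter is used to restrict gene silencing to neurons. As adults age, its transgenes can become active in the gut as well, so a lifespan change attributed to neurons may have an intestinal origin.

In dog mast cell tumours, software counts nuclei stained for Ki-67 as dividing tumour cells. Inflammatory and supporting cells can stain too, which inflates the score in inflamed samples. Both methods assume that only one population answers to the label, and a change of setting brings in another.

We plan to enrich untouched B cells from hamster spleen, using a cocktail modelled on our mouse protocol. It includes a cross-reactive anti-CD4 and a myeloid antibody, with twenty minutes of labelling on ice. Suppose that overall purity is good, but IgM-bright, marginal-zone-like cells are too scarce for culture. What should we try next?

Before pooling more spleens, question the borrowed cocktail. A new species, like an older worm or an inflamed tumour, may contain marked cells that nobody allowed for. If hamster B cells bind anti-CD4, the column is discarding them, and we would wrongly think them rare.

There is a precedent. Mouse marginal zone B cells lack CD4, but most rat ones carry it, nearly half at T-cell levels. CD4 depletion should therefore remove many in rats while sparing follicular cells. For hamsters, this is only a suspicion.

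1. Stain unseparated splenocytes with each depletion antibody, gating IgM-bright and other B cells separately and excluding myeloid cells.
2. Confirm any CD4 signal with a second clone, if available.
3. If wanted cells stain, replace anti-CD4 with a CD3 or TCR reagent validated for surface staining in hamsters.
4. Calculate each subset's output over input. If CD4 was responsible, their recoveries should converge.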